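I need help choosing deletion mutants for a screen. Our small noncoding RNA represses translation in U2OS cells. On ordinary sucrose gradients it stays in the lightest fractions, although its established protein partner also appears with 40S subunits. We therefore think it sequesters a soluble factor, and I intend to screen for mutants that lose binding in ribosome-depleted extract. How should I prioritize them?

First establish whether you would be discarding the relevant target with the ribosomes. Your model depends on the RNA being free inside cells, yet its separation from its partner could reflect dissociation after lysis.

Repeat the wild-type gradient after exposing cells to 0, 0.5, 1 and 2% formaldehyde, and one higher level, for 10 minutes at room temperature. Be prepared to need about 2%, well above customary polysome fixation, although the optimum may differ for your RNA. Quench with glycine and sonicate on ice in lysis buffer, five times for 10 seconds. Cross-linked polysomes endure this treatment. Recover RNA using proteinase K and heat.

Score each dose as RNA at 40S or heavier over total RNA signal. Adopt the dose where the score flattens, or the strongest compatible with efficient lysis, despite broadened peaks.

If the RNA and partner move together into ribosomal fractions while eIF3 stays at 40S, confirm with an unfixed aptamer pulldown. Then screen in ribosome-containing material, prioritizing deletions that alter comigration. If the RNA remains light throughout, your soluble-factor screen is better justified.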